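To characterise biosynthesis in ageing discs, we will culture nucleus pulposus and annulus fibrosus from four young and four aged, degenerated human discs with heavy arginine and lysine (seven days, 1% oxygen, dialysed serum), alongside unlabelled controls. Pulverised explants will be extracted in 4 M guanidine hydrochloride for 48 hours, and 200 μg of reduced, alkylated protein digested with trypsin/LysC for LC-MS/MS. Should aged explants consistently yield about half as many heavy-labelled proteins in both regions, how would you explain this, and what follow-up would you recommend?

Heavy residues mark proteins made during the seven days of culture, so fewer labelled identifications suggest less synthesis. Could poorer recovery from aged, cross-linked tissue mimic this? It would have to affect new proteins preferentially, yet these are the least cross-linked and should dissolve and digest readily after guanidine extraction. Digesting 200 μg from every sample offsets differences in total yield, and leaving old matrix behind would, if anything, enrich the labelled fraction. Heavy and light versions of a peptide also ionise alike. Recovery is therefore an unlikely explanation for a consistent halving in both regions.

The count depends on a detection threshold, so half as many proteins does not mean exactly half the synthesis rate. I would interpret the result as reduced biosynthesis in aged, degenerated tissue, probably reflecting fewer viable cells, less active or senescent cells, or both. To distinguish these, follow up with heavy-to-light ratios for shared proteins, viable cell counts and senescence markers, and compare matrix proteins with proteases to see which functions decline most.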